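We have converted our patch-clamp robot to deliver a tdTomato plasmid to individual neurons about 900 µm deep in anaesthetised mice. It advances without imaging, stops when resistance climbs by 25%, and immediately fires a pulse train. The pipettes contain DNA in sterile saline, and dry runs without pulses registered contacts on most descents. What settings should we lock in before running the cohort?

The most important change is in the pipette. Saline supports cell detection but can leave you with no expressing neurons, so the robot could log a flawless session that produces nothing.

Load 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Include 50–300 ng/µl plasmid and a fluorescent dye to reveal clogs, and filter the mixture.

Next, program the robot to advance at 2 µm per second and stop once consecutive steps bring resistance 8–10% above baseline. It should then vent the pressure without suction and record for 1–2 minutes. For silent contacts, have it inject single 2–5 ms pulses of 10–200 nA and reject anything that never spikes. Confirmed neurons receive about −12 V in 0.5–2 ms pulses at 50 Hz for one second.

Support for the solution choice is limited to anaesthetised mouse cortex. Perfuse two or three pilot animals after 4–7 days and compare fluorescent cells with the robot's logged coordinates.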